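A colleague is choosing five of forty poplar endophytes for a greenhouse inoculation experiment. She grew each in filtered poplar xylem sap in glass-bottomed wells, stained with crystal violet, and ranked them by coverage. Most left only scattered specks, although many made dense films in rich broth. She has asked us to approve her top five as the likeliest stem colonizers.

The shortlist should wait, because it ranks attachment to bare glass. Xylem vessels have cellulose-rich walls, and a bacterium suited to them may barely stick to glass in sap, even if it does so in broth. She could be discarding good candidates. Before adding cells or time, she should retest on carboxymethyl cellulose (CMC) anchored with dopamine, which can raise coverage severalfold.

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes. Add 0.7 equivalents of dopamine hydrochloride and stir for a day in darkness at room temperature.

2. Dialyze for two days against 1% NaCl and three against water. Freeze-dry and store at −20°C. Check against standards at 280 nm for about 2.5 dopamine groups per 100 glucose units.

3. Prepare 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Coat the glass overnight at 37°C, rinse three times, and confirm with Calcofluor White.

4. Incubate isolates in sap and broth from OD600 0.1 for 24 hours at 28°C. Measure growth to identify starvation. Give every combination a cell-free blank, since CMC may bind the dye.

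5. Remove the cultures, stain with 1% crystal violet for 25 minutes, and wash three times. Calculate stained area over total area in at least ten fields per condition, repeating with independent cultures.

6. Rank the isolates on the coating that best separates cultures from blanks. For absorbance, elute in 200 µL of 95% ethanol, read at 590 nm, subtract blanks, and verify against the images.

Support for this coating is limited, and isolates that already attach well may gain nothing. Comparing her old and new rankings will show whether it matters here.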